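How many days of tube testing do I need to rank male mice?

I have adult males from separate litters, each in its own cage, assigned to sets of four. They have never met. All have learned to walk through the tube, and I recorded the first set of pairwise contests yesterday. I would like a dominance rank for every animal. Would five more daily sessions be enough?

Probably not. Strangers that meet only in the tube tend to keep swapping places over a week, likely because brief contests offer too little territorial interaction to establish relationships.

Keep them singly housed, matched within two weeks of age and about two grams, and run a resident-intruder round robin first. Every pair meets once in each male's home cage for 30 to 60 minutes under dim red light. Four mice need twelve encounters over about six days.

Time fleeing, avoidance, curling up and upright fending. Divide each male's defensive time by the pair's total. A larger share predicts lower rank, whereas attacks and weight among matched males are poor guides.

Then run two tube round robins daily for at least seven days, reversing the order in the second. Even random wins yield a ranking, so compare rank stability and repeat wins with simulated coin flips, and require unchanged ranks for at least four round robins.

This rests on C57BL/6J males in one laboratory, and results elsewhere are mixed, so check reversal rates in your own groups.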